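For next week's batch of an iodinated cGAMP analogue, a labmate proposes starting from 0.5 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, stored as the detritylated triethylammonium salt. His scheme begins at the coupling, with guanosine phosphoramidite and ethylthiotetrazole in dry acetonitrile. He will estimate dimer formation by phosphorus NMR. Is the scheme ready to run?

It needs one more operation, because that salt couples poorly with either ethylthiotetrazole or extra pyridinium trifluoroacetate. Dichloroacetic acid followed by pyridine makes it more soluble and able to couple, even though there is no trityl group to remove.

He should stir it for 10 minutes in 6 mL of dichloromethane with 5 mmol of water and about 4.5 mmol of dichloroacetic acid (6% in dichloromethane). Next come about 9 mmol of pyridine, evaporation, and three co-evaporations with anhydrous acetonitrile. Have him dissolve the unwashed residue in dry acetonitrile and add 0.65 mmol of amidite, omitting the ethylthiotetrazole.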